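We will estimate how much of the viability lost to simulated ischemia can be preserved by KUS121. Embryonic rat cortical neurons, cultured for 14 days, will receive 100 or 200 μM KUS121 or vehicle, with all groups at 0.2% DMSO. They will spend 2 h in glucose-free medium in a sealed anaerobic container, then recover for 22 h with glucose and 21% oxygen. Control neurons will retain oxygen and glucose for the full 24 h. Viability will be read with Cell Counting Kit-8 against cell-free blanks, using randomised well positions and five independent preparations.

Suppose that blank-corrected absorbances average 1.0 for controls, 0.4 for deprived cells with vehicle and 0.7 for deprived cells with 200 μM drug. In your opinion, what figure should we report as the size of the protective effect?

I start with the arithmetic. Deprivation removes 0.6 absorbance units and the drug restores 0.3, which is half the loss.

I then ask whether the assay suits these cells. It is typically used on dividing lines and assumes that each living cell reduces a similar amount of dye. Neurons deprived of glucose could violate that assumption while still alive, but here they have had 22 hours with glucose and oxygen, so I expect the deficit to reflect mostly death or lasting injury. Neurons also don't divide, and glial growth in one day is unlikely to supply such a large recovery.

I also wonder whether KUS121, which limits ATP consumption by VCP, changes dye reduction per cell. To explain the whole effect without saving any cells, it would have to raise that by 75%. A modest shift is possible, but I see no reason to expect one that large. Drug-treated, undeprived wells would check it cheaply.

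I would report that 200 μM KUS121 preserved about 50% of the viability otherwise lost, as measured by CCK-8 at 24 hours, raising it from 40% to 70% of control. I would calculate that fraction within each preparation and give its confidence interval.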